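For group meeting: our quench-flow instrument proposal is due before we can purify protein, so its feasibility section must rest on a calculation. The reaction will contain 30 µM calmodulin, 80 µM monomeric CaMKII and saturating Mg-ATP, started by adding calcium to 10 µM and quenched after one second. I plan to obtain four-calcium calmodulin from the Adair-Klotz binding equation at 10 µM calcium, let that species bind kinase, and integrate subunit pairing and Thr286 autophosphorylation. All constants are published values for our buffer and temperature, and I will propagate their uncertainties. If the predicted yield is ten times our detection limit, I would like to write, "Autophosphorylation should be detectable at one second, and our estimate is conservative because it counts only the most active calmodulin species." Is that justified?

The estimate is conservative only if its approximations, taken together, lower the predicted yield. The constants match the buffer and temperature, ATP is saturating, and the need for monomeric subunits to meet is covered by the pairing step. Omitting partly loaded calmodulin discards routes to product, which by itself does lower the estimate.

The calcium input needs closer attention. The Adair-Klotz equation takes free calcium, whereas adding calcium to 10 µM sets the total. The two are similar only when binding consumes little of it. Here, 30 µM calmodulin supplies 120 µM of sites, and no calcium buffer is specified to replace what binds. Even if every ion ended up in fully loaded calmodulin, that species could reach only 10/4 = 2.5 µM. The real amount should be lower because calcium will also occupy partly loaded forms. Kinase binding raises calmodulin's calcium affinity but cannot lift this ceiling.

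By contrast, a calculation holding free calcium at 10 µM lets the 80 µM kinase draw much of the calmodulin into fully loaded complexes, potentially approaching 30 µM. That would require twelve times the calcium supplied. Because pairing involves two activated subunits, its rate scales roughly with concentration squared until it saturates, so the overestimate could exceed a hundredfold. Assuming instant binding equilibrium could add further optimism at one second.

A tenfold margin does not securely cover this, and propagating uncertainty in the constants will not expose a missing mass balance. The omitted species might even produce most of the real phosphorylation, but nothing shows that they would make up the shortfall.

The sentence is not justified, although the reaction may still prove detectable. The yield should be recalculated with a kinetic model that conserves 10 µM total calcium and includes partly loaded calmodulin and its kinase complexes. The proposal should claim detectability only if the lower uncertainty bound of that yield clears the detection limit.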